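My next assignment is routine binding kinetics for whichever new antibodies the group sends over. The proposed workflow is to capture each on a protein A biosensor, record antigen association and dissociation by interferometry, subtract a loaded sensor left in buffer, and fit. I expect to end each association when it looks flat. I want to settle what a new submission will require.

Flat needn't mean equilibrated. Antigen makes certain antibodies slip off protein A more quickly, which a buffer reference cannot capture. Each new pair therefore gets a two-hour soak at my highest antigen concentration. At matched loading, I'll include that antibody in buffer and in irrelevant protein, plus an irrelevant antibody in antigen. A raw decline steeper than buffer's, unique to the true pair, sends it to covalent coupling, my best bet provided I see the decline stop. Everything that passes stays on protein A with normal subtraction.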